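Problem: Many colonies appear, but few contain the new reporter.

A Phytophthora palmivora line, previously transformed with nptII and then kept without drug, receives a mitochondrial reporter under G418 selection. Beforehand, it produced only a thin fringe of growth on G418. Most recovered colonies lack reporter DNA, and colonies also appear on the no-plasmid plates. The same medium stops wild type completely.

The old nptII is probably only partly silenced, so picking more colonies mostly adds false positives. Subculture several lines without drug. Choose one with no growth on G418 and no nptII transcript by RT-PCR, using actin and resistant-line controls. Retained nptII DNA is acceptable, because a fully silent copy still allows selection for a fresh one. Repeat the transformation once no-plasmid protoplasts regenerate well without drug and yield nothing on G418. This advice rests on limited P. sojae evidence, so validate each recipient and switch markers if background persists.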